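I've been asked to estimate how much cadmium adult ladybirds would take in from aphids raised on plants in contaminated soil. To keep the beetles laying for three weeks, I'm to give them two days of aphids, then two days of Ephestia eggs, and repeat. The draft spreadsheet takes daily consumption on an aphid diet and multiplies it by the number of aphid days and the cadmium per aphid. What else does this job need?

That spreadsheet assumes a beetle coming off eggs attacks aphids as readily as one that gets nothing else. I can't take that for granted. On the same rhythm of eggs and young Spodoptera larvae, adult Orius majusculus remove roughly a third as many larvae per prey period as on larvae alone, probably because they live on reserves. That figure may not carry over to ladybirds, especially if these aphids are as good a food as eggs.

So I need counts first. I'll run aphid-only, alternating and beetle-free dishes for three cycles, all with the same surplus of young aphids. After correcting for background losses, I'll calculate removal per living beetle per aphid period and divide the alternating value by the aphid-only value. Half that ratio is my first estimate of relative cadmium intake, though the conversion is untested.

The aphid-only group stays as my worst case. I'll also alternate eggs with no prey, starting half the replicates on each phase, to see what aphids add, provided the beetles survive the gaps.

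If the ratio is near 1, I'll keep the spreadsheet. If it's much lower, I'll scale consumption by it.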